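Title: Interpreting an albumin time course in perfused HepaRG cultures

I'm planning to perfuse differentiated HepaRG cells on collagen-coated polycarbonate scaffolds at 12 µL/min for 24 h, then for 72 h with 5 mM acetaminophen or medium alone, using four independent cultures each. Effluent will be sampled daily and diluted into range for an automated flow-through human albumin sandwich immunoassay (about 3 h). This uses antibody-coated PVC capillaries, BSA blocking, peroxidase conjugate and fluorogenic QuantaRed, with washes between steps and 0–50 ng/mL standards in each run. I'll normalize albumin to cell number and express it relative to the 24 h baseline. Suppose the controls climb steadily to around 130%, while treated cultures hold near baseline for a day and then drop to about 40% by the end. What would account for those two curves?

Let's start with what makes the light: peroxidase retained on captured human albumin. At constant flow, effluent concentration tracks secretion rate, so we need to ask whether anything else could bend these curves.

Could the capillary format do it? Surface variation, drift or saturation could distort readings, but we have standards in every run and samples diluted into range. An error would have to make treated samples read roughly threefold low relative to controls, and only on later days. That is unlikely. Bovine albumin from blocking or medium would at most add a shared background with human-specific antibodies.

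Could acetaminophen hide the signal? It is a phenol that peroxidase can oxidise, so it could compete with QuantaRed if they met. However, we dilute the sample and wash it away before detection. The drug is also present at 5 mM on the first treatment day, when the signal holds. Without a biological effect, we would expect treated cultures to follow the controls, or show a prompt, steady offset from interference, rather than a delayed decline.

So we can read both curves biologically. The rise to 130% fits cells recovering and improving their hepatic function under perfusion. The treated curve fits cumulative acetaminophen injury: cytochrome P450 enzymes generate NAPQI, glutathione buffers it initially, and then protein adducts and mitochondrial stress impair albumin production. The endpoint is about 30% of the concurrent control. If we normalise to viable cells at each time, that means less secretion per surviving cell; if we use the starting count, it also includes cell loss.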